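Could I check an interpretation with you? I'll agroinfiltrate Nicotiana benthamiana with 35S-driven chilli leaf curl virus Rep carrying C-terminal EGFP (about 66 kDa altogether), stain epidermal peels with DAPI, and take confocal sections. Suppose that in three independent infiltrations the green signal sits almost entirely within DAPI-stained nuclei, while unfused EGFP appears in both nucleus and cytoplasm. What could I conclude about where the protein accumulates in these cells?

Localisation by GFP tagging works best for soluble proteins whose fusions stay intact and keep their targeting signals exposed. Rep fits reasonably well: it is soluble, its nuclear targeting information lies mainly towards the N-terminus, away from the tag, and EGFP self-associates only weakly. Extensive cleavage would release EGFP and reproduce the control's cytoplasmic signal, which is not seen.

Epidermal cells do have a large vacuole that presses the cytoplasm into a thin layer, making nuclei look disproportionately bright. However, unfused EGFP is visible in that same layer, so geometry cannot explain the difference. Slow passive entry of a 66 kDa protein would not by itself concentrate it in the nucleus either.

The tag might also impair Rep's folding or catalysis. To change the conclusion, it would have to create nuclear accumulation that Rep otherwise lacks. That is unlikely, since loss of catalysis supplies no targeting signal, and Rep normally replicates viral DNA in the nucleus.

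The supported conclusion is that Rep-EGFP accumulates predominantly in the nuclei of these epidermal cells, directed by its Rep portion and without needing other viral proteins. Whether the fusion is enzymatically active is a separate question on which this conclusion does not depend.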